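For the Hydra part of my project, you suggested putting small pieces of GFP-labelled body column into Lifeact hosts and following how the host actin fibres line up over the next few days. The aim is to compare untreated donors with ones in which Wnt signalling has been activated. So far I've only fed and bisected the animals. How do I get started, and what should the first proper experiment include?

Start with a week of practice grafts using untreated animals, until most stay in overnight. First check your lines: if the Lifeact is also GFP, make sure you can distinguish the donor's diffuse signal from host fibres. Ectodermal Lifeact is easiest, as those fibres run along the body axis.

Use budless polyps starved for 24 to 48 hours. In Hydra medium, cut a ring from the donor's mid-body and divide it into about four pieces containing both layers. Make a small slit halfway down the host, insert a piece with its ectoderm outwards, and hold it gently with a glass needle for a few minutes. Leave it undisturbed for an hour or two, then keep animals singly at 18°C. If pieces keep falling out, threading rings onto fine fishing line is easier, though it gives you a band of donor tissue.

For the first experiment, aim for ten to fifteen animals per group, spread over three days:

- Treat donors with 5 µM alsterpaullone for 48 hours to activate Wnt signalling, then wash several times to limit carryover.
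- Give control donors matching DMSO, and cut from the same body level, since head-forming ability varies along the column.
- Wound some hosts without grafting, because healing alone disturbs fibres.

Keep a few treated donors intact too. Ectopic tentacles over the following days confirm that the drug worked.

Image at about 4, 24, 48, 72 and 96 hours, relaxing animals briefly in fresh 1 mM linalool under a coverslip with spacers. Take an overview showing the head and a confocal stack around the graft, then measure fibre angles relative to the graft centre at increasing distances.

I'd expect controls to blend into the longitudinal pattern, and fibres to converge on activated grafts, some of which should induce a second axis. Note whether alignment precedes any bulge, since outgrowth itself changes fibre angles. If treated grafts do nothing, graft a piece of hypostome as a positive control.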